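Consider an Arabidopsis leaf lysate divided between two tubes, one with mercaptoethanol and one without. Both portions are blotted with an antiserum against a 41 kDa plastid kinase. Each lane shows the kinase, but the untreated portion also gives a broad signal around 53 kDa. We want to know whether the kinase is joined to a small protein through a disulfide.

At any position, signal = target binding + background. The difference between lanes therefore equals the change in target binding plus the change in background. Inferring a complex assumes that the second change is zero.

Near 53 kDa, that assumption is unsafe, because the abundant Rubisco large subunit can give more background when unreduced. Suspect it first, and overlay a total protein stain.

To isolate background, set target binding to zero by running unreduced knockout extract. A persisting band is off-target. The effect is thinly documented, so test each antiserum this way.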